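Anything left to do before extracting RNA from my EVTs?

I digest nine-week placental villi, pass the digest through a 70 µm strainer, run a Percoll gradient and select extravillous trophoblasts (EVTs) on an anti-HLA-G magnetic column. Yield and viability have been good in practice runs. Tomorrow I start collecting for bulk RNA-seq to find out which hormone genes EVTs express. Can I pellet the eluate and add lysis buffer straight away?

Your starting tissue is villi, which are covered in syncytiotrophoblast. Digestion breaks that layer into multinucleated fragments that stain weakly for HLA-G and can follow EVTs through the strainer, gradient and column. Each carries many cells' worth of RNA, rich in hormone transcripts that you would wrongly credit to EVTs.

Keep the eluate on ice and examine a Hoechst-stained drop under the microscope. Look for large bodies with several nuclei in one cytoplasm. Then spread the suspension thinly, remove those bodies with a micropipette, recount, and lyse the small mononucleated cells that remain.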